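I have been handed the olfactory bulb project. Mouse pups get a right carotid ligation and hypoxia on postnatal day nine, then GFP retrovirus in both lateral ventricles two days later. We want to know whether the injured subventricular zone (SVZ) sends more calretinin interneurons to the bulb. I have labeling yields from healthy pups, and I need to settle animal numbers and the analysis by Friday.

What will be there to infect? This virus marks only accessible, dividing cells, mostly progenitors, and the insult kills many of those. Stem cells survive and expand, but they are probably too rare to fill the gap in two days. I should expect fewer green cells on the right, so healthy yields would leave me short.

I will harvest a pilot 48 hours after injection and calculate R, the injured count divided by the contralateral count. I will need roughly 1/R times as much injured tissue, so double if R is one half. Hypoxia-only littermates will show whether the left side is a fair baseline. The evidence comes from one rat model, so my pilot has to establish whether mice show the deficit too.

At the endpoint I will measure R again in the bulbs and report counts alongside percentages. The ratio of labeled calretinin cells is R × (injured fraction / contralateral fraction). A larger share could conceal fewer neurons, and it could reflect which founders survived without any cell changing fate.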